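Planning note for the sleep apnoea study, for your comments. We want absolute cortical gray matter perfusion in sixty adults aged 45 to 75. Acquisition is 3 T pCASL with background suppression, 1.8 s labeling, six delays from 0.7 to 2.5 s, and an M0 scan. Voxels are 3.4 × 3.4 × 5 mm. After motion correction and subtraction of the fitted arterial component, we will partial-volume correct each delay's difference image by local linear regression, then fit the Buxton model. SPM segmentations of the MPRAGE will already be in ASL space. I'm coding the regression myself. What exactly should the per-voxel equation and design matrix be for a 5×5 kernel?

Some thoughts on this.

The usual equation treats each difference signal as gray fraction times gray signal plus white fraction times white signal, with CSF fixed at zero. Before copying that, I'd check what else could be in your voxels. You've dealt with motion and arterial signal, and fitting each delay separately accommodates the later arrival in white matter.

That leaves the zero. CSF isn't perfused, but labeled water can exchange into it, including around the cortex, and its long T1 preserves whatever arrives. With 1.8 s labeling and delays reaching 2.5 s, that contribution could matter as the tissue signal fades. Your thick voxels and older participants mean plenty of sulcal CSF, and since it adjoins cortex, a two-column fit would tend to credit its signal to gray matter. I expect a modest upward bias that varies with atrophy, though I'm unsure of its size. A third column adds noise, but averaging across cortex reduces noise and leaves bias untouched.

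So I'd use three columns. For each voxel j in the kernel at delay t, write ΔM(j,t) = pGM(j)·mGM(t) + pWM(j)·mWM(t) + pCSF(j)·mCSF(t) + error. The design matrix X is 25 by 3, with each row holding one neighbor's gray, white and CSF fractions, and fewer rows where you exclude voxels outside the intracranial mask. Add no intercept, because the fractions sum to roughly one. With y holding the matching difference values, solve y = Xm by least squares using SVD and assign the coefficients to the central voxel. The same X serves all six delays, and mGM(t) goes into the Buxton fit.

Check each kernel's conditioning, dropping a column where that compartment is essentially absent and flagging fits that remain unstable. Also run M0 through the same three-column regression and calibrate with its gray matter coefficient, converted to blood M0, so CSF doesn't return through the denominator.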